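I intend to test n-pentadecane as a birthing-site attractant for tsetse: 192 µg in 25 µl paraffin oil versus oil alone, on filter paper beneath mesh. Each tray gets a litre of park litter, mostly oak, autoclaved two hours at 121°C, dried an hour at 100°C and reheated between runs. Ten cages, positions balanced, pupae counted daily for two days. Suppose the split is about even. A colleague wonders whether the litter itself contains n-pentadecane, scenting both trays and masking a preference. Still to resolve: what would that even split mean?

Pupal counts record where females give birth, so an even split means that the trays were about equally acceptable. An inactive compound would produce exactly that. For masking to explain it instead, the litter would need to release enough n-pentadecane to make the addition hard to distinguish, or to saturate the response.

Oak leaves do contain alkanes, but their waxes are dominated by much longer chains, roughly C25 to C33. Pentadecane should be a trace component at most. Assuming roughly 50 to 100 g of litter per tray, matching the added mass would require about 2 to 4 µg per gram after treatment. Less could compete in the air, because paraffin oil slows release from the lure. However, weathering, two hours of steam and an hour of drying should deplete precisely the readily released fraction, since pentadecane evaporates appreciably well below its boiling point. A background strong enough to hide the lure is therefore unlikely.

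Reused litter could also pick up pentadecane from lures or larvae. Only part of the dose would transfer, though, and reheating should remove much of that, leaving a small residue against a fresh source. Keeping treated and control litter separate would settle this cheaply.

The even split would most reasonably mean that 192 µg of n-pentadecane in paraffin oil produces no detectable birthing-site preference under these cage conditions. Native pentadecane in the litter is not a good reason to discount that result, and headspace analysis of the treated litter could confirm this if needed. The confidence interval across the ten cages will show how large a preference has been excluded. Activity at another release rate, in a blend or over longer distances would remain open, making a dose series the most useful next experiment.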